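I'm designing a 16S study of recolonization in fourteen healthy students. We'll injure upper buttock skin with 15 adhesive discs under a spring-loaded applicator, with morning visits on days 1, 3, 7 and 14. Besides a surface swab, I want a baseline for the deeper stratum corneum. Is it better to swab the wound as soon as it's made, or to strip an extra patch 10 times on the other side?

Your first option lets the severity of the injury decide where the reference comes from. Those two choices have different requirements. An injury may clear out the residents, whereas a reference needs enough of them to outweigh the contamination present in any assay.

Buttock bacteria sit mostly near the surface. Ten strips generally leave enough to sequence, but about 15 can leave no detectable bacterial DNA. The wound swab would probably give you a failed library or a contaminant profile, exaggerating how far later samples are from the original community.

Take the extra patch. Since labs don't all see the same cutoff, confirm it with your discs and applicator by qPCR at 0, 5, 10 and 15 strips, moving shallower if 10 doesn't reliably beat air-exposed blanks. Mark three patches of about 2 cm² for 0, 5 and 10 strips, and sample each once with about 50 firm strokes of a moistened swab. On the opposite buttock, make four 15-strip wounds without swabbing first. Use one per visit, so that earlier sampling cannot disturb what you measure later.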